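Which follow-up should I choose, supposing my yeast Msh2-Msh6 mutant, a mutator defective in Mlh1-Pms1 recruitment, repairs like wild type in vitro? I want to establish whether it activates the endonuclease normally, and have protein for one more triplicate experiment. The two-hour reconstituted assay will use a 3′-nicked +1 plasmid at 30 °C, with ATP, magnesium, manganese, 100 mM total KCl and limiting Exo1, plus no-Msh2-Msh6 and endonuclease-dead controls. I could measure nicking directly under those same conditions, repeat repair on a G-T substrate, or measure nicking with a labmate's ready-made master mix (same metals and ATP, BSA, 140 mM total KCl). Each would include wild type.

The mutant fails in cells, so normal repair in the tube would mean either that activation is intact or that the tube forgives the defect. The second is quite plausible. A 3′-nicked substrate should require Mlh1-Pms1 incision, which the endonuclease-dead control will test, but one suitably placed incision may suffice, and two hours gives a slow mutant time to catch up. Limiting Exo1 may even make excision the slow step, hiding differences upstream. Switching to G-T changes the mispair while keeping all of these problems.

Measuring nicking under the same conditions removes the downstream steps, but retains 100 mM KCl. That is on the permissive side for electrostatic contacts between proteins and DNA. Mlh1-Pms1 can bind DNA by itself more readily at lower salt, and manganese encourages its nuclease activity, so weak recruitment may be enough. A low no-Msh2-Msh6 background would show that the reaction needs Msh2-Msh6, without showing that it needs a full-strength interaction. Another wild-type result there would leave your question open and your protein spent.

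The labmate's mix has the same metals and ATP, so the chemistry of cleavage is preserved. BSA mainly limits protein loss to surfaces and will be present for both proteins. The difference most likely to matter is 140 mM KCl, which is nearer cellular ionic strength and should make incision depend more on proper recruitment. It could also reduce wild-type activity, but wild type run alongside provides the right reference. You would lose an exact match to the repair assay, which matters less than giving a defect the chance to appear.

Use the remaining protein to measure nicking in the 140 mM mix. Keep the no-Msh2-Msh6 and endonuclease-dead controls in that buffer, and withdraw early aliquots from each reaction so that a plateau cannot conceal a slower rate. Reduced nicking would show impaired activation under those conditions, while matching rates well above background would be good evidence that activation is normal in vitro.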